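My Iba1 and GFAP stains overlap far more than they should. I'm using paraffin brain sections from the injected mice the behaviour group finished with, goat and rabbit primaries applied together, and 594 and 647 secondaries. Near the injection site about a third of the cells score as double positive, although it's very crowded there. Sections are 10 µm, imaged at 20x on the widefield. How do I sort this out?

Most likely, neighbouring microglia and astrocytes are merging in your widefield images, but exclude staining artefacts first.

1. Check the secondaries, because anti-goat will bind a goat anti-rabbit. Use cross-adsorbed donkey antibodies for both, with donkey serum blocking.
2. Image an unstained section through the injection site, since blood and macrophage pigment fluoresce. Ask what went in too, as an mKate2 reporter can survive paraffin embedding and appear in the 594 channel. If the section glows, quench pigment with Sudan Black or move off the affected channel.
3. Run each primary alone with both secondaries. Signal in the wrong channel indicates cross-reactivity or bleed-through, and pairing 488 with 647 reduces the latter.
4. If those are clean, take confocal stacks at 40x to 63x and score around individual nuclei in single planes.

Without a confocal, cut 4 µm sections and report each marker's area separately.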